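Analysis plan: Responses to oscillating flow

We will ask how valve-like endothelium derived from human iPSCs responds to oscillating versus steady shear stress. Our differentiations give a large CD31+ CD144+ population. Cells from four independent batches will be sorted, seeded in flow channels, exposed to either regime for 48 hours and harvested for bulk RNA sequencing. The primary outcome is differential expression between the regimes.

The natural first choice is to seed all CD31+ CD144+ cells. However, some are vascular, and their response to shear would be credited to valve endothelium.

We will therefore seed two populations from each batch's live CD144+ singlets. LEPR+ CLDN5− cells will supply the primary analysis, and CLDN5+ cells will occupy separate channels as the vascular reference. NPR3 will play no part in selection, since it captures chamber lining while leaving valve cells behind.

Both subtype antibodies must bind the outside of unfixed cells, with known vascular endothelium confirming that CLDN5 is detectable. Fluorescence-minus-one tubes will define the gates, and we will log each batch's vascular percentage.

Because experience with this sort is limited, a pilot must first show shared CDH5 expression, higher LEPR and ART4 in the primary population, and higher CLDN5 and PDGFB in the reference.

We will estimate the flow effect within each population, adjusting for batch. Conclusions will refer to fetal-like, endocardial-enriched cells, as valve and chamber cells remain together.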